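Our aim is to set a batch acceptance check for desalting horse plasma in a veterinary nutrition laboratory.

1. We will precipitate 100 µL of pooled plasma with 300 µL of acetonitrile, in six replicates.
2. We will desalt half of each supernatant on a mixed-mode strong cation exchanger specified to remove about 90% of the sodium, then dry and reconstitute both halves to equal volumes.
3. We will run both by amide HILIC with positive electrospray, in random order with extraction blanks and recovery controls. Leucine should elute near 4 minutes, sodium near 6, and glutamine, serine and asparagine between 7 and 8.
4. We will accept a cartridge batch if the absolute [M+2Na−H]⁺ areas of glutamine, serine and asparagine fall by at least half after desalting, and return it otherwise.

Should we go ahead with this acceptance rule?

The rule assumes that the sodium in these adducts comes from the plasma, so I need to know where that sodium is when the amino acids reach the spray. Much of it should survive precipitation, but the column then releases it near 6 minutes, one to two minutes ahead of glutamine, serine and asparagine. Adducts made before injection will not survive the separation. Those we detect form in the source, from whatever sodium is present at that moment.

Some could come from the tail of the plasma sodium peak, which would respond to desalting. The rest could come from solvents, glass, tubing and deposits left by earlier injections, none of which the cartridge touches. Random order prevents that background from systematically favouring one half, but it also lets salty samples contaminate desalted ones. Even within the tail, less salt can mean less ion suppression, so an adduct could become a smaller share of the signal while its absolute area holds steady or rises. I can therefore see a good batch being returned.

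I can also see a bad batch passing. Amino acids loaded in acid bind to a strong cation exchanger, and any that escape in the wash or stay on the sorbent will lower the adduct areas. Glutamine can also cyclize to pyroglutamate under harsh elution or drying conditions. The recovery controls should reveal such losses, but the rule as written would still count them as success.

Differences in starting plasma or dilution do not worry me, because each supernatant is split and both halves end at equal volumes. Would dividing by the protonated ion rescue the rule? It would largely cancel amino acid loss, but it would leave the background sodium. The underlying question is whether these three signals are limited by the supply of sodium or by the suppression it causes. Removing 90% from plasma that starts near 140 mM still leaves sodium in large excess over each amino acid. Adduct formation may therefore continue readily, while compounds eluting just behind the salt band ionize much more efficiently. If that gain outweighs the smaller adduct fraction, successful desalting will increase the areas. Since even the direction of the change is uncertain, asking for a smaller fall would not make the test safe.

We should not adopt this rule, as it could send back good cartridges. The specification concerns sodium, so I would measure sodium itself in the paired halves by flame photometry or ICP and accept batches that remove about 90%, within a tolerance agreed beforehand. The existing recovery controls should also have to pass, which covers amino acids lost on the sorbent or during drying.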